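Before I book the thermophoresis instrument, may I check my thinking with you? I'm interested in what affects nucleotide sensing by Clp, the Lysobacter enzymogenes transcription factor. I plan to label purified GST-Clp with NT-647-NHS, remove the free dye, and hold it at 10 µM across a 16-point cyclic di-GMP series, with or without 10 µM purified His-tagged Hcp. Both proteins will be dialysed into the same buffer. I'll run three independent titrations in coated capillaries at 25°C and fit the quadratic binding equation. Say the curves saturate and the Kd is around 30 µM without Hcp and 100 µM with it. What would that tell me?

The first thing I'd weigh is whether any added protein could cause that shift. Hcp at 10 µM is roughly 0.2 mg/mL, whereas appreciable crowding generally needs tens of mg/mL. Nonspecific sticking would have to affect most of your Clp to weaken binding threefold, which is unlikely with soluble, well-behaved proteins. Matched buffer and coated capillaries also limit solvent and surface effects. An unrelated His-tagged protein would be a reasonable specificity check, but I wouldn't expect it to reproduce the shift.

Hcp might instead bind cyclic di-GMP and lower its free concentration. However, one site per subunit could remove only 10 µM, while your midpoint moves by about 70 µM. That is far too little. Your quadratic fit already handles depletion by Clp, and both Kd values exceed its concentration, so they are measurable.

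Your result would indicate that Hcp weakens Clp's apparent affinity for cyclic di-GMP about threefold in vitro, roughly 0.7 kcal/mol, most simply by binding Clp. It wouldn't distinguish competition from allostery or establish an effect in cells, though varying Hcp would help with the mechanism. I'd book the instrument and take the nucleotide to about 2 mM to define the weaker curve's plateau.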